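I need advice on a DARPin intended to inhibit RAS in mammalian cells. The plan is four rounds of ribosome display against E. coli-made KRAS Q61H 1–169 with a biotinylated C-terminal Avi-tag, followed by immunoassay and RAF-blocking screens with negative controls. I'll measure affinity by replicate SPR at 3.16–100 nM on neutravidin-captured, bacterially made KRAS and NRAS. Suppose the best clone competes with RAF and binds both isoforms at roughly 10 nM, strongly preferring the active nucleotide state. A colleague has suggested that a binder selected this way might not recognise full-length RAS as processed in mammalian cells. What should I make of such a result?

If this DARPin failed in cells despite clean screens and SPR, the unseen step could be the choice of antigen, since every assay used bacterial RAS. Mammalian RAS carries the complete hypervariable tail, is farnesylated, trimmed and methylated at its C-terminus, and sits on a membrane. For those differences to abolish binding, the epitope would have to depend on the tag or artificial terminus, or be altered or hidden in the mature protein.

The results point elsewhere. Strong preference for the active state implicates switches I and II, and competition with RAF supports binding at the effector surface. Equal binding to KRAS and NRAS fits, because their first 86 residues are identical. This surface lies within the G domain, which folds properly in bacteria, is complete in residues 1–169 and is not remodelled by processing of the tail. A binder directed at the tag or truncated end would hardly show this combination of properties. The membrane could transiently mask the site in some orientations, but RAF must reach the same surface, so complete exclusion of a small DARPin is unlikely.

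A more relevant limit is competition with endogenous effectors. The isolated RAF binding domain has an affinity of roughly tens to a hundred nanomolar, and membrane recruitment strengthens its engagement. Even so, a 10 nM binder expressed in excess of active RAS should compete, and DARPins generally fold well in the cytosol because they need no disulfides. This mainly affects the expression level required.

The result is best read as a real, active-state-selective effector-site binder that very probably recognises processed, full-length RAS. There is no reason to repeat the selection. The next step is intracellular expression, with co-immunoprecipitation of endogenous RAS and measurement of phospho-ERK against a non-binding DARPin. HRAS and active wild-type RAS will probably be bound too, so neither isoform nor mutant selectivity should be assumed.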